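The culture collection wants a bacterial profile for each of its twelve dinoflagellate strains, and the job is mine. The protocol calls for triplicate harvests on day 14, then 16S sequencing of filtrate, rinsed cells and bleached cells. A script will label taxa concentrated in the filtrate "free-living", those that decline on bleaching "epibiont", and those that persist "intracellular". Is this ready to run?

The middle label rests entirely on a disappearance. Whenever something is located by destroying one compartment, two assumptions slip in: that nothing beyond that compartment is harmed, and that the thing wasn't in both. If either fails, it fails in every replicate, so agreement gives no warning.

Our script assumes that bleach leaves internal DNA intact, and that no internal bacterium has an abundant extracellular stage. It could therefore list endosymbionts as surface dwellers, and anyone searching the catalogue for an infected strain would pass ours over.

In fact, a bacterium living inside dinoflagellates can drop from roughly a third of rinsed-cell reads to less than 5% after hypochlorite, possibly for one of those two reasons. True surface bacteria drop as well, so adjusting the threshold won't reliably sort them.

The bench work can go ahead, but the script needs changing. It should judge association from rinsed cells against filtrate, print the rinsed and bleached percentages, and replace "epibiont" with "closely associated, location unresolved". I'll add a location only when a taxon has been imaged with a specific probe in confocal stacks.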